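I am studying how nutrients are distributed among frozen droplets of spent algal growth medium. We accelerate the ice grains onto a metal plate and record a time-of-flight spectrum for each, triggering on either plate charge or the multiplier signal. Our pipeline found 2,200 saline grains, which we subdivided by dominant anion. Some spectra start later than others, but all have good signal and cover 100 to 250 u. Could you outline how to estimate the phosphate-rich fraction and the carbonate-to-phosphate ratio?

The spectra that start late are the detail to follow up. They were probably triggered by sodium reaching the multiplier, which leaves the 23 u line out of the record. A carbonate or chloride grain still looks saline because of its cluster peaks. A phosphate grain may not, and would be filed elsewhere before you ever subdivided the class. Good coverage of 100 to 250 u cannot replace that low-mass evidence.

Begin by assigning each spectrum to plate or multiplier triggering, from the acquisition flags or the early lines. Make a table of anion type against trigger.

Then calculate f, the number of plate-triggered saline spectra divided by 2,200. If every one of your k phosphate grains triggered on the plate, f^k gives the probability of this arising by luck. If merely most did, sum the upper binomial tail.

If the link is strong, make the plate-triggered spectra your entire working sample. This is the decision that matters most. Count the N saline grains and k phosphate grains within it, and report p = k/N ± √[p(1−p)/N], substituting exact binomial limits if k is small. When all the phosphate grains are retained, the fraction rises by a factor of 1/f.

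For your ratio, count the carbonates afresh in this sample. The raw ratio is likely to be inflated, and scaling it by f is only approximate, because carbonates need not divide between triggers as the whole class does.

Finally, present the fraction based on all 2,200 as a cautious low figure, and check whether it would change your conclusions about nutrients.

Support for this mechanism is sparse and indirect. I would delete everything up to and including sodium from copies of your complete spectra and see which the pipeline still accepts. I would also inspect rejected late-starting spectra for peaks at 125, 165 and 187 u. State your assumption that composition does not affect plate triggering, because you will overcorrect if phosphate favors it.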